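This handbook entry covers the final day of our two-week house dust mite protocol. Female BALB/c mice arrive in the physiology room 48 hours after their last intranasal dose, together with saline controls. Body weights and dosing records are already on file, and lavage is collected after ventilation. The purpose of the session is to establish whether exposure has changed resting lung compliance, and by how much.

1. Record full-range compliance from degassed lungs as the primary endpoint. Expect it to fall by about 35%, whereas oscillometry falls about 3% and partial loops about 6%.
2. Collect any smaller maneuvers first, because the animal will not survive degassing.
3. Confirm deep anesthesia, ventilate with 100% oxygen for about five minutes, and close the airway for about five more. Absorbing the gas probably helps by giving all lungs the same starting volume.
4. Ramp slowly up to 40 cmH₂O and then down to −10 cmH₂O to cover the entire volume range. The volume delivered at the top is total lung capacity, which should be about a quarter lower after exposure.
5. Check for leaks and incomplete degassing, since either distorts the volumes.
6. Fit ΔV/ΔP to the linear deflation segment, near 3–7 cmH₂O. Keep that window fixed so that animals are comparable.
7. Name the maneuver beside every result. If only the smaller ones succeeded and showed no difference, state that a large deficit remains possible, because they barely register it.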